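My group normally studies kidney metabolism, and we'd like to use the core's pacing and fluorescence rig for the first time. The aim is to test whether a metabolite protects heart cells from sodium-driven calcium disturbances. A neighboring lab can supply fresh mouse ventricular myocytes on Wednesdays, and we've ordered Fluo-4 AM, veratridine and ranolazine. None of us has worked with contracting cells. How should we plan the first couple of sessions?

Use the first Wednesday to get stable recordings and the second to find your veratridine dose, leaving the metabolite for later.

1. In session one, settle cells on laminin-coated coverslips in Tyrode's with 1 mM calcium. Load 2 to 5 µM Fluo-4 AM for 20 minutes and wash for 20. Pace quiet, striated rods at 1 Hz and 1.5 times threshold, aiming for ten stable minutes under minimal light.
2. In session two, start near 20 nM veratridine. Sodium accumulates with each beat, so micromolar voltage-clamp doses can irreversibly overload paced cells with calcium. After a few minutes, count transients between stimuli for 50 seconds. Sensitivity varies, so adjust in small steps on separate coverslips. Choose the lowest dose that adds transients without rounding cells. Then test ten minutes of pretreatment with 10 µM ranolazine against matched DMSO.

Ask your neighbors for calcium-tolerant cells, wash out any BDM or blebbistatin, and finish within six hours of isolation.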